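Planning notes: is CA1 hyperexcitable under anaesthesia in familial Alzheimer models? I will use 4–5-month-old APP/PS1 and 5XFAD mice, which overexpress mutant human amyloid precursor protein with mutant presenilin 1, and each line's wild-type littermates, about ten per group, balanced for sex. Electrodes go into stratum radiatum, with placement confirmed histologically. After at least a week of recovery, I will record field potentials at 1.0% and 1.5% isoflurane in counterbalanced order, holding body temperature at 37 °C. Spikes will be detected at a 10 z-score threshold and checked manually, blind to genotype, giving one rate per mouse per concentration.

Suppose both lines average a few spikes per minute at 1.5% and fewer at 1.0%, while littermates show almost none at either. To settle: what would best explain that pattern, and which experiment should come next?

Large stratum radiatum spikes reflect synchronous synaptic input, and deeper isoflurane promotes burst suppression, from which such discharges can emerge. Ordinary bursts could cross a z-score threshold against a quiet background, but littermates share the anaesthetic and show almost none, and waveforms are checked blind.

The best explanation is therefore transgene-dependent network hyperexcitability that deeper anaesthesia unmasks. Agreement between two lines argues against an insertion-site accident, although both overexpress the precursor protein and carry mutant presenilin, so it does not single out amyloid-β.

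Next I will repeat the recordings in App knock-in mice with comparable amyloid burden and matched controls. Spiking there would show that neither overexpression nor mutant presenilin is required.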